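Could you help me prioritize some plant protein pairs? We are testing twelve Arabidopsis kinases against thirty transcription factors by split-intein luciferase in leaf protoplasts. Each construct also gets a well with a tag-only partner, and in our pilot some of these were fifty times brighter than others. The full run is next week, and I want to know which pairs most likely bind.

Background in these assays can grow much less than proportionally with the product of the two tag-only signals, B × P. Dividing by that product then penalizes your best-expressed pairs, so measure the relationship instead. Add several dozen presumed non-interacting pairs to next week's run, using unrelated proteins and spanning your candidates' B × P range. Using only their luminescence, S, fit log S = α + β·log(B × P). Then calculate log S − α − β·log(B × P) for every kinase and transcription factor pair, and pursue the largest values first.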